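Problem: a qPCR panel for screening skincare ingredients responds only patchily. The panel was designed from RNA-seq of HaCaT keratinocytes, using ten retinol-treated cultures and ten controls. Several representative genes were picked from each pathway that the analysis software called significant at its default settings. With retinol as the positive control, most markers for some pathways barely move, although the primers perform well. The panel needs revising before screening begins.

Replicate cultures of one line often vary so little that abundant, changed genes receive outsized signal-to-noise scores. Sample-permuting GSEA loses these scores when shuffling and can declare largely unchanged pathways enriched, so your panel may represent false hits.

Return to the counts, estimate dispersion with edgeR, and plot signal-to-noise by abundance, 1,000 genes per box. If dispersion is low and the boxes lengthen steadily beyond a few dozen reads, switch to unweighted preranked GSEA on all expressed genes. Rebuild the panel around pathways that also pass camera, which accounts for correlated genes.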